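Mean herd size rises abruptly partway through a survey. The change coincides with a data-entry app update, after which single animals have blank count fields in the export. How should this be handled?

Most likely the blanks are being treated as missing, so single animals drop out of the mean and inflate it. Restore them as ones, after confirming that is all a blank can mean.

- Enter a single animal, a herd and a sighting with the count skipped in the updated app, then export them. Also check that ones are absent from the data after the update.
- If only singles come out blank, recode blanks to 1 for sightings after each device was updated. Do this in a script, flag the changes and keep the raw export.
- If skipped counts are also blank, recover the values from the app's database or field notes. For any left over, compare results treating them as ones and imputing from earlier herd sizes.

Then rerun the analysis, including any detection function, since those sightings may have been dropped entirely. If the jump remains, look for a change of habitat or observers on that date. Make count a required field before the next outing.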